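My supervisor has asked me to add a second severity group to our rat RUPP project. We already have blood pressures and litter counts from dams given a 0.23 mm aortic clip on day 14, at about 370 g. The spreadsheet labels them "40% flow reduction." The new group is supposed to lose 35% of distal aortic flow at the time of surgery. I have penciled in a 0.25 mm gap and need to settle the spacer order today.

My penciled size depends on that spreadsheet label, and the label is wrong for acute aortic flow. A 0.23 mm clip is close to an occlusion at first, with a loss of around 85%. Opening it by two hundredths of a millimeter is very unlikely to make it moderate. I need to start around 0.43 mm, so today's order will be for 0.38, 0.43 and 0.48 mm spacers.

Support for that size is limited to older calibration, which means checking it here. Pilot dams will have a transit-time probe on the infrarenal aorta, downstream of the clip. At an unchanging anesthetic depth, I will collect ten minutes unclipped and five minutes clipped, then work out 100 × (1 − clipped flow / unclipped flow) for each. An overshoot of 35% calls for a little more gap, and an undershoot calls for a little less.

I will also relabel the existing group as severe restriction. The new group needs its own blood pressure, fetal survival and hindlimb checks, because I cannot assume it will become equally hypertensive.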